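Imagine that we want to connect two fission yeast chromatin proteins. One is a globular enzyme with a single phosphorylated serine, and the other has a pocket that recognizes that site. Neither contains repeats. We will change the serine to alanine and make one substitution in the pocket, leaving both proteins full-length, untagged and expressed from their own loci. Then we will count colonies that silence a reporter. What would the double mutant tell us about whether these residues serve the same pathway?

Begin by counting how the strain differs from wild type. That count can surprise you when someone builds a phosphorylation mutant on a shortened repeat array. With fission yeast Spt5, the missing repeats amount to a third mutation, and they turn apparent epistasis into strong synergy. Here we have two substitutions in intact proteins, with no array to shorten. Our count is two, and the textbook reasoning applies.

So we plate wild type, each single and the double together, about a thousand cells apiece, in three or four replicates. Let the singles silence fractions a and b, with negligible background. If they act independently, the chance of escaping both effects is (1 − a)(1 − b), leaving a + b − ab silenced. If they are epistatic, the double sits near whichever single is higher.

Keep your error bars in view, because small frequencies bring those predictions close together. Epistasis would support a shared pathway, especially with matching binding evidence and a second phenotype. We can make these four strains and analyze them in the usual way.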